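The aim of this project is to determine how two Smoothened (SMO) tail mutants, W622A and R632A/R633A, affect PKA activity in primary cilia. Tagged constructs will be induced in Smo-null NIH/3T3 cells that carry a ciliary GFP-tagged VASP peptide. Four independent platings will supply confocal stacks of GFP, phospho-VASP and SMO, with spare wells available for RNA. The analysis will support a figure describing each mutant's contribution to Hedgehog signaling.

The conventional analysis assumes that a mutant unable to drive transcription will leave phospho-VASP high. That expectation can be wrong by roughly the full difference between null and rescued cells, because W622A/R632A/R633A (WRR) suppresses the reporter while failing to induce Gli1. We will therefore treat reporter phosphorylation and Gli1 mRNA as separate outcomes and infer neither from the other.

**Controls.** Each plating will include null, wild-type, WRR and A635S cells. A635S will define impaired suppression, as it is designed to turn the pseudosubstrate into a substrate that PKA releases. We will not require it to equal the null. Among these controls, we expect low phosphorylation for wild type and WRR, and Gli1 induction only for wild type. These expectations rest on limited evidence, and other laboratories' findings are mixed, so we will verify them first. We will also confirm comparable ciliary SMO, since overexpression could conceal partial defects.

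**Treatment.** Cells will receive 100 nM SAG for 24 hours, followed by forskolin for 15 minutes. Forskolin will start at 100 nM and be titrated to an intermediate response, which H89 must block. Parallel wells will provide RNA for Gli1 qPCR.

**Quantification.** We will segment cilia on GFP in sum projections and dilate each mask by about ten pixels. In each channel, the surrounding ring's mean will be subtracted from the ciliary mean. Corrected phospho-VASP will be divided by corrected GFP, and comparisons will use biological replicate means.

**Follow-up.** Mutants that still suppress will be tested for Gαi/o dependence with pertussis toxin at 100 ng/mL for 16 hours. Loss of suppression by ciliary SSTR3 will confirm that the treatment worked.

**Interpretation.** Discordant outcomes will both be reported. A SAG titration may reveal a partial defect, but this is untested for WRR and will be exploratory. A low ratio will not count as proof of normal PKA binding or pathway activation. Conclusions will not extend to PKA outside cilia, endogenous expression or other cell types.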